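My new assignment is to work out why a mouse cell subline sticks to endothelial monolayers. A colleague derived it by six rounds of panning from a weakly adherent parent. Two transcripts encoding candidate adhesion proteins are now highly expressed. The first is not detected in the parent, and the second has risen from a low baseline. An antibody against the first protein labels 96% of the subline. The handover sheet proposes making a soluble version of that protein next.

I should test both proteins for function in the same round. Panning recovers whole cells, so it enriches everything displayed beside the adhesive molecule. The first protein could be new to this subline and cover almost all its cells while contributing nothing to attachment. The parent may simply have too little of the second, or too few cells expressing it, to stick well.

I will make both ectodomains and compare their binding to endothelial cells at equal concentrations, with a known binder and an irrelevant protein as controls. I will also obtain antibodies against both and titrate them in the adhesion assay beside matched control IgG. Two-color staining of parent and subline, with a check for cross-reactivity, will tell me whether the proteins really share cells, which I do not yet know.

My answer will be the protein whose surface presence, binding and antibody blockade agree. An antibody can miss a binding site, so I will suspect a passenger only when the properly folded protein also fails to bind.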